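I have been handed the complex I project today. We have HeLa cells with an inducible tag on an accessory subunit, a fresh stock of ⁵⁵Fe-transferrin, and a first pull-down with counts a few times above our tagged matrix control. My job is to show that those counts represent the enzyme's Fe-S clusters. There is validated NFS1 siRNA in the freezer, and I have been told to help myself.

The NFS1 siRNA is tempting, but what else would it change? Losing a core assembly factor makes cells import more iron and accumulate it in mitochondria, probably as aggregates that come down with resin. If my signal is three times background, tripling the background would hide total cluster loss. Higher counts would settle nothing, and subtracting a knockdown-matched control is not a validated fix.

I should remove the binding sites and leave iron regulation alone. That means depleting the ligating subunits for all the clusters: NDUFV1, NDUFV2, NDUFS1, NDUFS7 and NDUFS8. I will transfect on days zero and three, label from day three, induce on day four and harvest on day six.

First I will check that lysate ⁵⁵Fe per milligram is similar throughout. Only then will I ask whether resin counts per milligram of input fall toward the matrix control. I need bait and partner blots too, since assembly will probably suffer.

Experience elsewhere is mixed, so before trusting NFS1 knockdown I would pilot its effect on lysate iron and control-resin counts.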